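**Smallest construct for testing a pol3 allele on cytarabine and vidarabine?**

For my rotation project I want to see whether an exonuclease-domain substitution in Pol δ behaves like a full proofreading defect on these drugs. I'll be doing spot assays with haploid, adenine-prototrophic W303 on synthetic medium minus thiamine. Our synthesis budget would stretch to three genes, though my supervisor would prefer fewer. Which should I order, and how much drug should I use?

Two will do: human ADK (adenosine kinase) and human DCK (deoxycytidine kinase). Thymidine-labelling protocols might tempt you to buy hENT1 as well, but your cells already import enough of both drugs. They just need help phosphorylating them.

Integrate a single construct at LEU2, giving ADK the TEF1 promoter and CYC1 terminator, and DCK the ADH1 promoter and terminator. Make your substitution and a known proofreading-dead allele in that strain.

You'll have to determine the concentrations yourself, since the 10 μM figure comes from yeast that also carries hENT1 and thymidine kinase. Plate threefold dilutions of untransformed W303, the kinase parent and the proofreading-dead control on DMSO and about 10–400 μM of each drug, then track growth over five days. If the last two look alike throughout, check kinase expression before trying hENT1 as a possible fix and retesting.

Blot for both kinases so that you don't mistake an expression difference for your phenotype. Then spot your substitution beside the controls at the dose that inhibits only the proofreading-dead strain, and at a higher one in case its defect is partial.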